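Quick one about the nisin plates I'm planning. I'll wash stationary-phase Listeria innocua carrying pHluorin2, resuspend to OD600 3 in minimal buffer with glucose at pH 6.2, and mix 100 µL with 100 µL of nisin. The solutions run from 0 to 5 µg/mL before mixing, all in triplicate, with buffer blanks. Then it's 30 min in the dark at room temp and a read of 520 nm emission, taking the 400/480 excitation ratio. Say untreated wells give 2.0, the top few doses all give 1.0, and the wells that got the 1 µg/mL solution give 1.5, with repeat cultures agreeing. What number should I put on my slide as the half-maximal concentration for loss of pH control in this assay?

The midpoint between the untreated ratio of 2.0 and the plateau of 1.0 is 1.5, which the 1 µg/mL solution produced. Mixing equal volumes halves that concentration, so those cells were exposed to 0.5 µg/mL.

Reading the ratio this way assumes that the cells maintain a pH gradient, that nisin can reach their membrane, and that the reporter responds over the relevant range. Listeria suits all three requirements. It has no outer membrane to exclude nisin, glucose supports proton pumping, and a fall from a near-neutral or slightly alkaline interior to pH 6.2 lies within the useful range of pHluorin2. Stationary cells may be less sensitive than growing ones, but that is part of the assay's definition. The ratio is not strictly linear in pH, so the midpoint should be described as that of the fluorescence response.

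Timing could matter if low doses were still acting at 30 minutes, since a later read would then give a lower midpoint. To change the number appreciably, however, a substantial part of the response would have to be still developing. Nisin forms pores and collapses ion gradients within seconds to minutes, so most of the effect should be complete. Agreement between cultures does not prove a steady state, but any remaining drift would not invalidate a value explicitly reported for 30 minutes.

The slide should give a half-maximal concentration of about 0.5 µg/mL nisin, final in the well. A suitable label is "EC50 ≈ 0.5 µg/mL, pHluorin2 ratio after 30 min at room temperature, pH 6.2, final OD600 1.5".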